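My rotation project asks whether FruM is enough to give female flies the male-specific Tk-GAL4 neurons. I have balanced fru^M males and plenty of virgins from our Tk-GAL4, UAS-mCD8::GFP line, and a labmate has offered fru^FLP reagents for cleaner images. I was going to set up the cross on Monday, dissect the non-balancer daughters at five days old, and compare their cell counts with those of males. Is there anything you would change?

Make fru^M/fru^4-40 females your test group. First build the deficiency into your GFP line, recombining if a transgene is on the third chromosome, and then cross in fru^M. Monday's cross would give fru^M/+ daughters, whose partial set of neurons would understate what FruM can do. Over the deficiency, expect the male five or six per hemibrain, even though the number of FruM-producing copies is still one. Score any heterozygotes separately. Decline the fru^FLP reagents, since that insertion weakens the gene you are testing, and use Otd-nls:FLPo if you need a recombinase.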